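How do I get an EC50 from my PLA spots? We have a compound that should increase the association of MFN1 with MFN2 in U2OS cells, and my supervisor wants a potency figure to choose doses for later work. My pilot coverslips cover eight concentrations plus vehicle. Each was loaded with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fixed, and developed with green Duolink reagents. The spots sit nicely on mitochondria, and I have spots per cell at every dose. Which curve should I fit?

A four-parameter logistic is reasonable, but get new counts first. Loading that dye before fixation can reduce the number of PLA spots. Its uptake depends on membrane potential, so if your compound changes potential, the loss could vary with dose and shift the EC50. Normalizing to vehicle would not repair that. Evidence for the loss is thin, and there is no correction factor.

Seed two parallel sets at every dose. Leave one free of MitoTracker, including its primary-omission controls, and load the other as before. Fix them and run the PLA together.

Take whole-cell z-stacks of the dye-free set, make maximum projections, and apply one threshold chosen from the negative controls. Divide total spots by nuclei, and fit those values against log concentration for each independent experiment.

Use the stained set to show location in single planes and to measure mitochondrial volume. If potential shifts, measure mitochondrial area by immunofluorescence on extra coverslips instead. Should content change with dose, also plot mean dye-free spots per cell divided by mean content per cell.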